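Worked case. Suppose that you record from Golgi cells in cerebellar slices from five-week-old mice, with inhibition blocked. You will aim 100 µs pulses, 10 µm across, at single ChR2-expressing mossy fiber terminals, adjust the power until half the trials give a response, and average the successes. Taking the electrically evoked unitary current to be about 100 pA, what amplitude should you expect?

Solution. Notice that a rule devised for one kind of stimulus is being applied to another. Working at threshold gives a full-sized response only if every success is the same event that a stronger stimulus would produce. When the stimulus acts on the output machinery itself, a marginal success may be a partial one.

An electrode sends a complete spike into a resting terminal. A weak flash probably depolarizes the terminal slowly, so that less calcium enters and only about one vesicle is released. Your average could therefore be near 40 pA, with events arriving several milliseconds late and at scattered times. Excluding failures will not help, because the successes themselves are small. The synapse would appear two to three times weaker than it is.

Thus optically evoked release need not be all-or-none. The evidence is limited and other laboratories report mixed results, so check each terminal. Increase pulse energy stepwise, collecting 80–100 trials per level and searching at least 10 ms after each pulse. Measure at the lowest energy where success amplitude and failure rate are both stable, with roughly 1–2 ms latency and 0.1–0.2 ms jitter. Confirm a single fiber by moving the spot, which should abolish responses within about 10 µm.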